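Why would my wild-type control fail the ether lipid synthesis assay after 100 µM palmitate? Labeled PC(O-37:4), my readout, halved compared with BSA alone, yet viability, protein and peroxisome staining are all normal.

Your wild-type cells are probably making ether lipids nearly normally. In HeLa cells, 100 µM palmitate markedly lowers heptadecanol labeling of ether PC while ether PE falls only slightly. The cause is unsettled, but extra palmitoyl diacyl PC may displace other PC species. Other lines may differ, so check both classes in yours.

Measure PE(O-39:7) against a PE standard and subtract a palmitate-treated control without label. You can reprocess full-scan data or reinject the extracts. If it and other labeled ether PEs hold roughly steady, use it as your readout. Report PC(O-37:4) separately, since a sum would hide the different responses.

Rising PC 32:0 alongside falling non-palmitoyl PCs would support a shift in composition. You can also check whether label has moved into PC(O-33:0) and PC(O-33:1). The former shares its nominal mass with PC 32:0, so you need high resolution or chromatographic separation.

If ether PE falls substantially too, match the BSA concentration exactly, since albumin affects tracer availability. Cells also convert palmitate to hexadecanol, which competes with your tracer, though this is probably minor and should affect both classes. A rise in unlabeled ether lipids with 16-carbon alkyl chains would support that conversion, and doubling the tracer should narrow the gap if competition matters.

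I'd only suspect real inhibition if both classes stay low after those checks. In that case, try 25, 50 and 100 µM palmitate and work at the highest dose that leaves the control intact.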